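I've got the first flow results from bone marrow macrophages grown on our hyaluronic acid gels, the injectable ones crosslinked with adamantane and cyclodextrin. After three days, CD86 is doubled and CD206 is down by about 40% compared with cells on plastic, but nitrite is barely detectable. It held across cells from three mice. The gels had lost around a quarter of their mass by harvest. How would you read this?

I'd read this as mild inflammatory activation, short of full M1 polarization. Low nitrite fits, since strong iNOS induction usually needs interferon signaling too.

I wouldn't credit the gel's design yet. Endotoxin in the components is my first suspect, followed by the change from stiff plastic to a soft surface. Erosion is normal for these gels, but released material could also contribute, including cyclodextrin extracting membrane cholesterol. Soluble adamantane derivatives can also activate RAW 264.7 cells without inducing nitric oxide, though this may not extend to primary cells or polymer-bound adamantane.

Test both polymers for endotoxin, then treat cells on plastic with gel-conditioned medium or each polymer alone. A response points to something soluble, while none favors contact or mechanics. Add unmodified hyaluronic acid and amantadine groups to separate the backbone from adamantane. If endotoxin is high, remake the gels from clean material. Include an LPS plus interferon gamma control, measure TNF at 6 to 24 hours, and harvest every group identically, since detachment can alter staining.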